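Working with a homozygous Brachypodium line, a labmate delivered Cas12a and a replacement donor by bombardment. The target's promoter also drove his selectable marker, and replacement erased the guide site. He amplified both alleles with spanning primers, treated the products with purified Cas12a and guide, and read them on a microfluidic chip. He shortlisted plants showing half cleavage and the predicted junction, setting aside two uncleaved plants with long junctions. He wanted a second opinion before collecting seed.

The two plants he set aside should be tested first. Complete resistance probably reflects the vigorous early cutting that yields inherited replacements, and a real event can have a long junction if one side was sealed by end joining.

His shortlist is weaker than it looks. Donor copies sharing the target's promoter can assemble the predicted junction at a random location, and half cleavage may reflect changes absent from the germline.

He should check his primers against everything he delivered and verify that parental amplicon is fully cleaved. He should then rank junction-positive plants by cleaved signal divided by total signal, lowest first, regardless of junction length. From each selfed candidate, he should test about twelve seedlings for a retained junction and no original allele. Sequencing the spanning product, followed by blots and long-range PCR of both ends, completes the check.

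This ranking is tentative, especially in a different system. Two end-joining mutations also resist cleavage, so only inheritance will establish success.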